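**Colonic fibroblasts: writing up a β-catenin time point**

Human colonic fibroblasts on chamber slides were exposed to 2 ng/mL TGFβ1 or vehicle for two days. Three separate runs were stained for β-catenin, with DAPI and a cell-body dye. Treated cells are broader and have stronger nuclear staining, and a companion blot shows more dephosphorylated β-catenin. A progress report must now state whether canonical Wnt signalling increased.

**Likely error:** Writing "Wnt was activated" could mistake extra protein for extra signalling. TGFβ can increase fibroblast β-catenin cell-wide, including both pools measured here, without inducing Wnt-dependent transcription.

**Remedy:** Test for nuclear enrichment. Draw nuclear masks from DAPI and remove them from the cell-body masks to obtain cytoplasm. In each cell, subtract the corresponding secondary-only background from both mean intensities and divide the nuclear value by the cytoplasmic one. Summarise by run, make a paired comparison with vehicle, and show both intensities as well. Because these cells have broadened, repeat the analysis using a ring of cytoplasm around the nucleus.

**Reading the outcome:** APC knockdown should push both nuclear signal and the ratio above a non-targeting control, showing that the assay responds. If TGFβ brightens both compartments with an unchanged or slightly reduced ratio, write "accumulation without nuclear enrichment".

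**Before submitting:** This pattern has a narrow evidence base and is not seen by every group. Check AXIN2 transcripts in serum-matched cultures, especially as weak or short-lived activation might escape the ratio.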